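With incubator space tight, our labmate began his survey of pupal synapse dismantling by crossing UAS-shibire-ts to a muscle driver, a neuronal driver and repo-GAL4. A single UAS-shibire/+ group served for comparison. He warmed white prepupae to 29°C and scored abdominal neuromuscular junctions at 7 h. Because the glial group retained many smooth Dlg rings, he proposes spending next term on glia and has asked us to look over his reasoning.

His first round needed repo-GAL4 × background strain more than it needed extra tissues. This driver can stall upwards of half the junctions with no shibire present, and a clean UAS-only group cannot reveal that. He should pause the other tissues, rerun the glial cross beside both single-transgene controls, and count only arrest above the higher control, allowing for junctions sharing a pupa in his confidence interval. How widely stocks share this problem is unknown, so his own baseline decides. A high one calls for backcrossing or another driver before he commits a term.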